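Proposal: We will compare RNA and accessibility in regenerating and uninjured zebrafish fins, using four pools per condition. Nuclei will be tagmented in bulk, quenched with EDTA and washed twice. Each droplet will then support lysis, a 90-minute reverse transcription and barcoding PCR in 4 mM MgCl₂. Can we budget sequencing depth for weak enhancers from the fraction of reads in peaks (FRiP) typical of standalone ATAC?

Review: That calculation assumes the sample stays unchanged between quenching and readout, although it spends a long interval in reactive company. Whatever forms during such an interval gets credited to the original reaction. In arginine hydroxylation assays, for example, the doubly hydroxylated product appears to decay after quenching into singly hydroxylated forms, which can be mistaken for the enzyme's intermediates.

Your late products would be off-peak fragments. In mouse fibroblasts, 4 mM MgCl₂ yields more RNA than 2 mM but lower FRiP, probably because residual Tn5 attacks DNA freed by lysis and leftover adapters prime amplification. I suspect the same in fins. Your budget would then buy too few useful reads, and weak enhancers could be missed.

Settle the chemistry first. Supplement the master mix with an unamplifiable decoy duplex at 1 µM and a 3′-blocked adapter-complementary oligonucleotide at 0.5 µM, both final. Divide one fin preparation among 2 mM, 4 mM alone, and 4 mM with decoy, blocker or both. At matched depth, a successful rescue should show FRiP near the 2 mM value with the RNA yield of 4 mM. Calculate your depth from that condition.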